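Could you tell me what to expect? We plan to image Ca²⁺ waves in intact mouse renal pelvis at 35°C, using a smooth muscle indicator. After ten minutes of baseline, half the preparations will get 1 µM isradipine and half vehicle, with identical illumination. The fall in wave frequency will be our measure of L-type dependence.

Bleaching is the usual worry, but your equally illuminated vehicle group will expose that. I would look harder at letting one inhibitor define one target's role. Drugs can disturb related or coupled processes, whose effects then get booked to the name on the bottle. Streptomycin, given to leaves to stop chloroplast protein synthesis, also slows the removal of a protective pigment by an enzyme made elsewhere, apparently indirectly.

Isradipine also inhibits T-type channels, which help support these waves. Expect detectable waves to vanish within about five minutes, which may exaggerate their L-type dependence.

Nicardipine, another dihydropyridine, gives the opposite answer at 1 µM, largely sparing frequency and propagation. That may be because the L-type channel Cav1.3 is relatively insensitive, although neither explanation has been tested directly. Divide your preparations among isradipine, nicardipine, the selective T-type blocker TTA-A2 and vehicle. Use tenfold steps from 1 nM to 10 µM, waiting ten minutes before each five-minute recording. Suppression by both dihydropyridines below 1 µM would support L-type dependence. If only isradipine works, report "isradipine-sensitive waves".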